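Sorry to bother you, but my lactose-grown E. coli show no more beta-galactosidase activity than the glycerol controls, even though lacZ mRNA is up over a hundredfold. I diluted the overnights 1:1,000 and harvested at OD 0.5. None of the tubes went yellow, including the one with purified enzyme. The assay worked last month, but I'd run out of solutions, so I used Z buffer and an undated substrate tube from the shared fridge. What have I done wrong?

The substrate tube is the likeliest culprit. Your purified enzyme failed too, so the assay is at fault and your cultures are probably fine. The tube may be degraded, too dilute or not ONPG at all.

Make fresh ONPG at 4 mg/mL in phosphate buffer and fresh Z buffer at pH 7.0, adding 2.7 µL of beta-mercaptoethanol per mL just before use. Test the purified enzyme with all four combinations of old and new solutions, which also catches a bad buffer. Working combinations should turn yellow within minutes.

If none does, try a new enzyme aliquot and different ONPG powder. Once the control works, repeat with fresh cells permeabilised with SDS and chloroform, and freeze your own dated ONPG aliquots.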